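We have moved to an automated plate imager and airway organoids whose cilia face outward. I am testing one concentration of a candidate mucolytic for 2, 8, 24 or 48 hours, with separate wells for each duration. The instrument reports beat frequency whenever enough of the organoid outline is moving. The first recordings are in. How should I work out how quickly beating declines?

Find out which wells are alive first. Moving area and frequency share one pixel signal, so disintegrating organoids may pass the instrument's check and mimic late recovery.

After filming each well, run resazurin and calculate 100 × (sample − blank)/(vehicle − blank) against time-matched controls. Where low viability agrees with lactate dehydrogenase leakage or histological cell loss, report cytotoxicity and omit the well from both the area and frequency time courses. Try 50% as the cutoff, but verify it on pilot sections before locking it, since it is unvalidated.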